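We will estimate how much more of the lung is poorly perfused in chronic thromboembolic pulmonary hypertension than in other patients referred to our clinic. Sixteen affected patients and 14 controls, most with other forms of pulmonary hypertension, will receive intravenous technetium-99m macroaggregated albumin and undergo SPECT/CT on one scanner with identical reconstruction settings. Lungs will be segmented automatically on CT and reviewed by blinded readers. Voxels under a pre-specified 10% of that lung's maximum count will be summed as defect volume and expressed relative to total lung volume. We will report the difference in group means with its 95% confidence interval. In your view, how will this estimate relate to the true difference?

Labelled albumin distributes with pulmonary blood flow, and CT segmentation keeps unperfused regions within the measured lung volume. One scanner, identical reconstruction and blinded review make the measurement comparable between groups. Controls with other forms of pulmonary hypertension suit the question, which concerns patients referred to this clinic.

The 10% cutoff is a convention, so could the separation be peculiar to it? That would be a concern if it were chosen after seeing the results, or if the groups differed only in a narrow band of counts. Here it is pre-specified and shared, and thromboembolic obstruction typically causes deep segmental or lobar defects, whereas other forms usually leave perfusion normal or mottled. A nearby cutoff would change the percentages and somewhat alter the gap, but is unlikely to erase it.

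With these group sizes, the confidence interval will extend roughly 0.75 within-group standard deviations either side. The result should be a fair estimate, within that sampling uncertainty, of the true difference in poorly perfused lung as you have defined it.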